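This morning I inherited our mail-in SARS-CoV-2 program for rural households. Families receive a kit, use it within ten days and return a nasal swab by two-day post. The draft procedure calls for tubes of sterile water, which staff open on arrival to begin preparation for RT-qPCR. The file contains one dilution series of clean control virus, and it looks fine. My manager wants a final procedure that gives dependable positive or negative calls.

Every Cq from a mailed swab reflects both what left the nose and how much survived the journey. Mucus brings RNases into the tube, where they have the whole trip to act. The dilution series on file contained no mucus, so it cannot reassure me about that.

The main change I need is to put proteinase K into the water before the kits leave. I would have guessed that it needed a buffer and a refrigerator, yet it remains active in plain water at room temperature for longer than our ten days. It should keep viral RNA steady for about three days, probably by destroying RNases. It also spares staff from opening tubes before heating.

Here is my procedure.

1. I will dilute 2 mL of 20 mg/mL stock to 100 mL with nuclease-free water, giving 0.4 mg/mL, and dispense 1 mL per tube without additives.
2. I will print a use-by date two weeks from filling.
3. Families will swab first, put the swab straight into the liquid and mail it that day. Our processing deadline will be three days from collection.
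4. Tubes will stay shut through 30 minutes at 37°C and another 30 at 75°C. They count as infectious until we validate this with our own tubes and block.
5. We will extract before RT-qPCR, because skipping purification costs roughly two to three cycles. None of this material will go for culture or antigen testing.

The supporting evidence is small, hot or delayed mail is untested, and I cannot promise better sensitivity than adding enzyme here. To set our limits, I will serially dilute old and new enzyme, digest BSA for an hour and see where the 66 kDa band persists. I will also prepare old and new tubes with high and borderline amounts of intact virus, each with and without pooled nasal fluid. These will sit for zero, one or three days at our worst mailbox temperature before extraction beside a commercial stabilizer control. Assuming ideal efficiency, I can calculate fold loss as 2^ΔCq. Paired patient swabs must agree before we launch.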